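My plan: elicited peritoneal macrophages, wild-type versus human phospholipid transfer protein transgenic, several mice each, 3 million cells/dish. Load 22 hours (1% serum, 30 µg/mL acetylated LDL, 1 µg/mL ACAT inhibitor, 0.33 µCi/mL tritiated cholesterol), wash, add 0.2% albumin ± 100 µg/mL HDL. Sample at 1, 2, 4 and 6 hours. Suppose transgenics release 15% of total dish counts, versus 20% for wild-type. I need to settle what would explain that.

Efflux here is expressed as a share of each dish's own counts, which matters because the genotypes might take up different amounts of label over 22 hours. A dish that takes up a quarter less tracer, but exports it normally, has a quarter fewer counts in both medium and cells and gives the same percentage. The long loading period lets the label equilibrate, the ACAT inhibitor prevents unequal trapping as ester, and both genotypes receive the same ample HDL. Uptake could still matter if cholesterol mass differed enough to change transporter expression or saturate export, but nothing here suggests that, and total counts will already reveal any gross loading difference.

So 15% versus 20%, if consistent across mice, means that transgenic macrophages export their cholesterol less efficiently, by about a quarter.

The planned dishes will locate the defect. I will subtract albumin-only release at each time and compare slopes over 1–6 hours, treating each mouse as one replicate. A gap that appears only with HDL means reduced HDL-dependent efflux, while an equal gap with albumin alone means lower basal release.

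For an HDL-dependent gap, the candidates are reduced export through ABCG1 or ABCA1, or secreted transfer protein remodelling HDL into a poorer acceptor. Efflux to lipid-free apoA-I will test the ABCA1 route, and giving wild-type cells HDL preincubated in transgenic-conditioned medium will test remodelling.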